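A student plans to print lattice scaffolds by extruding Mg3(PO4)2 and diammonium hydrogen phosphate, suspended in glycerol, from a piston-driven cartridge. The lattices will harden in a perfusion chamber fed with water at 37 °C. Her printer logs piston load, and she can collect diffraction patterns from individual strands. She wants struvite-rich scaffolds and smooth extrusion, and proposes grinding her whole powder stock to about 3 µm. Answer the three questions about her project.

The telling detail is that the ink contains no water, so every crystal water must enter from the chamber.

**1. What is her proposal likely to produce?**

She risks strands rich in dittmarite with hardly any struvite, and no gain in conversion. Dittmarite holds one water per formula unit against struvite's six. Fine powder probably hinders entry by tightening pores and forming an early crust, and she cannot count on thin strands to escape this. Piston load may rise as well. This reasoning should not be carried over to cements mixed with water.

**2. How should she make the ink instead?**

She should pass crushed Mg3(PO4)2 through a 355 µm sieve and dry-mill it for roughly an hour, aiming for 13 µm by laser diffraction in isopropanol. If flow or cohesion is poor, she should swap about a quarter for 3–4 µm powder, separately wet-milled in ethanol and dried. Mixed sizes seem to pack better, leaving more liquid for flow. With salt fixed at 20% of the powder mass and 2.95 g of powder per mL of glycerol, she should compare plateau loads through her actual nozzle. Since fines sacrifice struvite, the lowest share that prints is best. Stored cartridges need retesting for stiffening and dittmarite, which dry ingredients and sealing may limit.

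**3. How can she tell whether it worked?**

She should refine three-day and seven-day patterns by the Rietveld method, including struvite, dittmarite, newberyite and Mg3(PO4)2. Further soaking may add struvite while dittmarite persists. Dividing each weight fraction by its molar mass gives moles, and magnesium conversion is P/(P + 3R), where P totals the three products and R is unreacted powder. Equal conversion with unequal struvite means that only the kind of product changed. This check matters because the evidence comes from a single formulation and the mechanism is inferred.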